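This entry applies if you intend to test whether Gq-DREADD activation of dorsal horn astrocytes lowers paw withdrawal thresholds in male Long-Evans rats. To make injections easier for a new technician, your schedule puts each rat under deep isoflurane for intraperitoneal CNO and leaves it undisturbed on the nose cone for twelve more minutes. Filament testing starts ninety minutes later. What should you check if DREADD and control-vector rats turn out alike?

Check the dosing step first. CNO given to untouched rats under brief, deep isoflurane produces no mechanical hypersensitivity, however alert they are at testing, whereas awake dosing does. My own view is that the astrocytes need touch and movement during activation to produce the effect. Anesthetizing the controls equally will not restore it, so similar groups would not show that the cells are unimportant. Train the technician to inject conscious rats, give both vector groups 3 mg/kg intraperitoneally, let them move freely, and compare von Frey thresholds with baseline at about 1.5 and 4.5 hours.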